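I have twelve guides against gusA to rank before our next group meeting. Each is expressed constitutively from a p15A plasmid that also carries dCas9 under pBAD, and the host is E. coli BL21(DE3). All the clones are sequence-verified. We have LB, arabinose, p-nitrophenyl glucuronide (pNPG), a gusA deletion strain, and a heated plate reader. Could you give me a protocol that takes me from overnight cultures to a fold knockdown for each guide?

Most people would begin by adding 0.2% arabinose to induce dCas9. Leave it out. That dose keeps GusA low even with glucuronide present, probably through catabolite repression, so poor guides look effective. An arabinose-matched control reveals the suppression but cannot recover the range you need for ranking. Meanwhile, uninduced pBAD on a plasmid like yours can leak enough dCas9 for about 100-fold knockdown.

1. Pilot three likely strong guides, targeting the non-template strand within about 500 bases of the start codon. Include your deletion strain and a no-guide control grown with and without pNPG.
2. Dilute overnight cultures 1:50 into selective LB with 1 mM pNPG and no added sugar, omitting pNPG from the uninduced control. Grow for three hours at 37°C. Avoid 2–5 mM pNPG, which slows growth.
3. Wash away the accumulated yellow product, record OD600, and permeabilize with SDS and chloroform. These guides also repress the downstream transporter, so color from intact cells partly reflects uptake.
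4. Mix 20 µL of cells with 80 µL of 1.25 mM pNPG in 20 mM HEPES and 150 mM NaCl, pH 7.5. Read absorbance at 405 nm every minute at 37°C.
5. From the linear portion, calculate units as 1000 × absorbance change per minute / (0.02 mL × OD600). Divide the pNPG-induced control's units by each guide's units to get fold knockdown.
6. Check that pNPG raises control activity roughly 100-fold and that good guides return it toward baseline. If so, run all twelve without arabinose.

Only if every guide is weak should you titrate arabinose up from very low doses. No dose is established as harmless, so accept only those that preserve control activity. Driving dCas9 from the gusA promoter is another option. A faint dCas9 band on a Western blot is no reason to induce, because very little protein can suffice.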